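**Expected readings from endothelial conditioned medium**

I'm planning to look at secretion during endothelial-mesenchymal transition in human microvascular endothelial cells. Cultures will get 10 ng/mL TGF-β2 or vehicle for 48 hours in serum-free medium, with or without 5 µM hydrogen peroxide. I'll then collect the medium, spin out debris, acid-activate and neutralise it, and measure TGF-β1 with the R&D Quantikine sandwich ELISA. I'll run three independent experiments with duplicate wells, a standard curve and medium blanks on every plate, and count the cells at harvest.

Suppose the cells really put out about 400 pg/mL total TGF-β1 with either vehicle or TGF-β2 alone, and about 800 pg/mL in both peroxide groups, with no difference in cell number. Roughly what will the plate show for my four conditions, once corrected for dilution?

The added TGF-β2 will still be in the medium you assay, at up to 10,000 pg/mL, or 25 times your baseline TGF-β1. Since the isoforms are closely related, it is reasonable to ask whether the ELISA would count some of it. Mimicking your 400 pg/mL peroxide effect would take about 4% cross-reactivity, even if none of the added protein were lost over 48 hours. The Quantikine TGF-β1 sandwich is isoform-selective, with TGF-β2 recognition far below that. As a rough illustration, 0.1% would add only 10 pg/mL, which is within ordinary well-to-well variation. The peroxide comparison also has the same TGF-β2 dose on both sides.

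Acid activation makes the latent TGF-β1 measurable, and serum-free medium contributes essentially none of its own. After correcting for dilution, expect about 400 pg/mL for vehicle, 400 pg/mL for TGF-β2 alone, 800 pg/mL for peroxide alone and 800 pg/mL for the combination. The plate will show a doubling with peroxide and no appreciable effect of TGF-β2.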